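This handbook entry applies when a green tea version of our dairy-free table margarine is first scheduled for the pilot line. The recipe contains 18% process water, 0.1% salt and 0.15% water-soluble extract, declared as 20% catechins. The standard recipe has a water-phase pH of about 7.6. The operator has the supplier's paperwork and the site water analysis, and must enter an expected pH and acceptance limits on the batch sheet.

1. Read the paperwork for acidulants, carriers and solution pH. Four fifths of this powder is something other than catechins, and it may include acid that protects them in storage. Working from their pKa near 8 suggests pH 6 to 7, which can overshoot by two units or more.

2. Divide the dose by the water fraction, because the extract concentrates in the water. Here, 1.5 g/kg divided by 0.18 is about 8.3 g/L.

3. Pencil in a pH of roughly 4.3, since even a few percent of acid in the powder can consume the bicarbonate in ordinary water. Make no correction for the salt, which has little effect. This default is drawn from only one product, with added acid suspected but unproven. Another brand or very alkaline water may give a much smaller fall.

4. Dissolve 0.83 g of the current lot in 100 mL of process water and measure the pH. Set the limits from this reading. It is the most important step because it captures every ingredient, declared or otherwise.

5. Prepare the same concentration in distilled water and, if it reads below 4.5, titrate to 4.5 with standard base. Multiply the base's normality by the millilitres used and divide by the sample volume in litres to obtain milliequivalents per litre. If this exceeds the site alkalinity in the same units, expect a pH under 4.5. In all other cases, expect a higher pH. This comparison lets you allow for changes in supply.

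6. Melt finished margarine at 80 °C until it separates, collect the water and read it at room temperature beside an extract-free sample. This confirms that the bench result holds after processing.

7. For antioxidant comparisons, make a control acidified to the same pH, because acidity itself influences metal solubility and catechin stability.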